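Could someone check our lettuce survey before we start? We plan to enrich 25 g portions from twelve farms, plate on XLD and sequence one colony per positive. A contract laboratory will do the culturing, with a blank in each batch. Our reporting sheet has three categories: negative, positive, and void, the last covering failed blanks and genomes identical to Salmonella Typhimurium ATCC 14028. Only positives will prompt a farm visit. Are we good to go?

Best answer: Look again at "void". You are assuming that anything indistinguishable from a bench strain must have come off a bench. But when a strain has been shipped all over the world, copies can turn up beyond laboratory walls. If those copies left recently, as may happen through repeated short-lived escapes, they will have had little time to become different.

Relatives of 14028 really are found in produce and rivers. A farm with one in its irrigation water could therefore yield a true positive, have it voided, and never be visited. Your prevalence would err low.

An identical core genome can't tell you whether the bacterium came from the leaf or the laboratory. Add a fourth category, "source unresolved", and let it trigger follow-up. Find out which control the contractor actually uses. Contamination is unlikely if 14028 isn't in the building, and more plausible if someone handled it alongside your enrichments. Check the assembly for engineered markers, which point to a laboratory, and for extra natural plasmids or prophages, which lean towards the field. Finding neither tells you nothing. Then reculture the retained lettuce or, better, send fresh lettuce from that farm to a laboratory that doesn't keep the strain.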